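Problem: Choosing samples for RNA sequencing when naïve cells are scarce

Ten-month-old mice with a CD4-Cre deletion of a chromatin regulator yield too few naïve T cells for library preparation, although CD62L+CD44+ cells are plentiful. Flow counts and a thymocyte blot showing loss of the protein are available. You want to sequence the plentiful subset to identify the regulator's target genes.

Likely cause: The plentiful cells may descend from rare thymocytes that escaped deletion. As mutants dwindle, escapees expand and turn CD44-high. A thymocyte blot cannot exclude this, and sequencing them would compare two gene-intact populations.

Action: Genotype before making libraries.

1. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, in young and aged mice. Young animals with normal CD44-high frequencies can also be affected.
2. Run genomic PCR that distinguishes floxed from deleted alleles.
3. Where both bands appear, measure the retained allele fraction by qPCR as r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and to Cre-negative floxed cells. With two floxed alleles, between r and min(2r, 1) of the cells carry an intact copy.
4. Sequence a subset with confirmed deletion, preferably from young mice, alongside the matching control subset.

Interpretation: If the plentiful cells retain the gene, report mutant cell loss with outgrowth of undeleted cells. Their transcriptome cannot identify the regulator's targets or show that mutants become memory cells.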